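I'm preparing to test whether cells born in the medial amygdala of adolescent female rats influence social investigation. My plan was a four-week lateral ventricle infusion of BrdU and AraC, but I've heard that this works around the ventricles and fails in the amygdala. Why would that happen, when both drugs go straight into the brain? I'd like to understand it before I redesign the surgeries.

The likely reason is that the drugs reach effective concentrations only close to the ventricles, though that explanation isn't established. The pattern itself is known from bench experience in rats. Infused BrdU labels many periventricular cells and few or none laterally, even across four weeks of puberty. Infused AraC lowers periventricular counts while leaving the medial amygdala about unchanged, although a modest effect there is possible.

Systemic BrdU does give workable amygdala labeling, which fits limited spread. It hasn't been shown to be better side by side, however, so dose or age could contribute to the contrast.

You can redesign without settling the cause. Give every group daily intraperitoneal BrdU throughout treatment, usually 50–200 mg/kg, choosing the lowest dose that counts reliably and preserves growth. Begin with a few AraC and vehicle females at your intended age, dose and duration. Work out 1 − (mean AraC count ÷ mean vehicle count) for the amygdala and a periventricular positive control. If just the control responds, try local infusion. Hold the social tests until you have confirmed amygdala knockdown.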